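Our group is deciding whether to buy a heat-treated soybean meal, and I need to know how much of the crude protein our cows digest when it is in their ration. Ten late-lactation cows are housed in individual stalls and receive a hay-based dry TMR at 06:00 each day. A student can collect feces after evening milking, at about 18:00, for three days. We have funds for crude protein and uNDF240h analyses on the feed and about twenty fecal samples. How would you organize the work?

Keep the evening visit, but pair it with one at 06:00 the next morning. Used alone, 18:00 would probably make the ration's protein look more digestible than it is.

The reason lies in the marker. With dry TMR delivered once each morning, fecal uNDF240h tends to bottom out in the first four hours after feeding and approach its maximum around hour 12, exactly when your student arrives. Marker-rich feces imply that more feed has disappeared. This affects calculated digestibility of crude protein as well as fiber, and returning on three evenings preserves the bias.

Here is how I would proceed.

1. Record the actual delivery time each day, and take a representative sample of the ration.
2. Collect feces from each cow 12 hours later and again at 24 hours, when the next feed arrives. Do this for three daily cycles.
3. Dry the samples. For each cow, combine equal dry weights into one evening pool and one morning pool. That gives your twenty samples.
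4. Measure crude protein (CP) and uNDF240h in the pools and the feed, on a dry matter basis.
5. For each pool, compute apparent CP digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal CP / diet CP)].
6. Average each cow's two values, letting the high and low parts of the marker cycle roughly cancel.

If only one daily visit is possible, make it 14:00, about 8 hours after feeding.

Support for these schedules is thin, and it comes from comparison with pooled grab samples rather than total collection. To test yours, trade a few analyses for round-the-clock composites from several cows, collected at 2–3 hour intervals. Differences that keep the same sign within cows mean the hours need adjusting. Remember also that the result describes the whole ration, including the soybean meal, and that adding silage or a second feeding would require a fresh daily curve.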